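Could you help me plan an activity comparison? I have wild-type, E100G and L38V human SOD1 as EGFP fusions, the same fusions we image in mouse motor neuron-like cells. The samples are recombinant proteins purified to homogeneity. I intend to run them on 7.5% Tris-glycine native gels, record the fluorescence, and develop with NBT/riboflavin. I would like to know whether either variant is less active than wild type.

Your EGFP fusions will do the job. The tag causes trouble in mouse cell lysates, where endogenous SOD1 runs nearly alongside SOD1-EGFP on this type of gel and adds clearing without adding fluorescence. Those samples call for tdTomato. You are loading purified protein, so there is no host enzyme to overlap and no reason to reclone.

1. Run a dilution series, and pick an amount at which fluorescence and clearing both respond linearly.
2. Load all three proteins on one gel and run it at 4°C.
3. Capture the EGFP signal first, develop the activity stain, and overlay the two images.
4. Locate monomers, dimers and oligomers. Compare the same species across lanes, remembering that dimers alone may represent little of a mutant protein.
5. Subtract background, divide clearing by the corresponding fluorescence, and express each value relative to wild type. Give the dimer fraction as its own number.

Prepare and handle the proteins identically. The ratio depends on copper loading, so a low value does not by itself establish an intrinsic catalytic defect.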